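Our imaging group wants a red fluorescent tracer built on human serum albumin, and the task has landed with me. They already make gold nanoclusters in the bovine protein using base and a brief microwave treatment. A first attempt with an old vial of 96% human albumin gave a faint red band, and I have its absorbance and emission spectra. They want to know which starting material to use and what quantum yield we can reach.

What I know applies to bovine albumin under one recipe, so I must test whether it carries over. There, purity is the main lever, and a 96% grade gives up nearly a third of the attainable yield relative to an ordinary 98% grade. I will replace our vial with at least 98% material.

Simply choosing fatty-acid-free protein would probably leave some brightness unused. Its readiness to unfold adds little once it is heated in alkali, whereas bound fatty acids help emission. With defatted bovine albumin, six equivalents of palmitic acid are worth about a quarter more yield. Human albumin also carries fatty acids, so I will get both forms, with non-defatted as my default for unsupplemented use.

First, I will prepare four defatted reactions and one non-defatted reaction. In each, 1 mL of 40 mg/mL protein meets 1 mL of 10 mM chloroauric acid for 90 seconds of mixing. I then stir in 0.2 mL of 1 M NaOH for 90 seconds, apply 150 W for 10 seconds and wait 20 minutes.

Second, I will combine the defatted reactions, redivide them into four and dose them at once. The two albumins weigh almost the same, so palmitic acid mass = equivalents × protein mass × 256/66,400 still serves. For 0, 1, 2 and 6 equivalents, that means 0, 10, 21 and 62 µL of 15 mg/mL ethanolic stock. All five tubes get 62 µL of ethanol in total.

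Third, I will refrigerate them undialyzed and measure them side by side on several days. Bovine clusters peak near day four and halve in about a month, but these may differ.

Finally, I will calculate QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)² for dilute samples excited at 280 nm. Here I is integrated cluster emission excluding protein fluorescence, A is absorbance, n is refractive index and r is the tryptophan reference. I will recommend supplementation only if yield rises with dose and beats the non-defatted tube.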